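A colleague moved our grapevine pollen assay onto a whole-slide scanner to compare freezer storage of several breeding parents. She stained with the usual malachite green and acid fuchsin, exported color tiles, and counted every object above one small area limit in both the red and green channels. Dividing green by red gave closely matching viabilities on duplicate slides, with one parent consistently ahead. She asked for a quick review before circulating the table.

The area limit is identical in both channels. Certain genotypes have small fuchsin-positive balloons on their viable grains, which a scanner, like a microscope camera, records in green but not red. Counting them inflates both duplicates alike, so agreement cannot validate the leading parent.

She should measure grains at the scanner's resolution, keep the red minimum beneath the aborted ones, and lift the green minimum to just beneath the smallest viable grain of any parent. Inspecting what vanishes, alongside manual counts for each parent, will show whether the lead is real.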